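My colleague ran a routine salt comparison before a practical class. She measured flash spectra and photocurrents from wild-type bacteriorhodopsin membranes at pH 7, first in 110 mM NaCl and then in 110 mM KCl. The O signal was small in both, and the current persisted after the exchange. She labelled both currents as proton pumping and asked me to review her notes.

Her labels should stand. This exchange can mislead with the sodium pump KR2, which weakly transports potassium. There, one needs a potassium-free buffer with matching residual sodium, and a missing O signal cannot establish proton pumping. Reports on that behaviour are mixed, so anyone using KR2 should check with a potassium titration.

Her protein, however, is bacteriorhodopsin, an established proton pump that transports neither sodium nor potassium. Both salts simply serve as electrolytes, and her assignment does not depend on O amplitude. She can use the traces as planned.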